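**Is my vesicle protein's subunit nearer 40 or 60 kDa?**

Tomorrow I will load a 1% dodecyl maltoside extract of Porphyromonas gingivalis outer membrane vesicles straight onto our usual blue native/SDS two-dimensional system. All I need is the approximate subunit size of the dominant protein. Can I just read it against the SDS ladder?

Yes. Direct loading makes these extracts smear along the native axis, which matters when you identify partners by lining up spots. For that job you would first wash the extract in 0.5% dodecyl maltoside on a 100 kDa ultrafilter.

You only need subunit size, which comes from migration down the SDS gel. An abundant protein drawn into a horizontal streak still sits at the same height. Load as planned, plot the ladder's log mass against migration distance, and read the apparent size from the height of your protein's spot or streak.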